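Infrared analysis of modified cellulose is meant to show how much polymer has been attached to it. However, loose crosslinked particles become trapped when the cellulose is precipitated, survive washing and absorb at the same wavelength, inflating the estimate.

Weighing a calcium precipitate from mild seaweed extracts similarly overstates the polysaccharide alginate, because other material settles with it. Both methods report a total under the name of one component, without establishing that component's share.

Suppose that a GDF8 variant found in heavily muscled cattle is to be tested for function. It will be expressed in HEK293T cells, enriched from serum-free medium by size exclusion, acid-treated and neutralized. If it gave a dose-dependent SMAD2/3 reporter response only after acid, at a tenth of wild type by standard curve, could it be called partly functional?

This response is also a total, open to inflation by whatever accompanies the target. Host proteins correspond to the trapped particles and extra solids. Acidified preparations can signal without expressed ligand, possibly through latent TGFβ, so an inactive variant could produce every observation listed.

Function should be credited only for activity blocked by the selective antagonist GASP1. Assay below saturation with and without 100 nM, convert to GDF8 equivalents, and subtract. Compare the resistant portion with a matched, acid-treated empty-vector purification. Then test activation without acid, using reporter cells expressing the tolloid protease TLL2. A GASP1-sensitive response above the mock by both routes would support partial function.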